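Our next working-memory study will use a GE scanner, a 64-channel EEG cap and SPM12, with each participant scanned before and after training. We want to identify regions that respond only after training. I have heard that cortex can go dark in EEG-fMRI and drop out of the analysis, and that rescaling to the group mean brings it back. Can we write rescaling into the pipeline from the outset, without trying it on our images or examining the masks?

A rushed analysis could report a region as newly recruited when it was merely masked out before training, and unchecked rescaling would not rule that out. The darkening is known over left parietal cortex with a Philips Intera 3T, 32-channel BrainAmp and SPM8. Your system needs its own whole-brain inspection. Rescaling is a workable fix, but it has not been shown to outperform a mask change, and it preserves any darkness everyone shares.

For both visits, view individual and group masks on the anatomy, quantify regional coverage, and look for corresponding dark patches in the mean images. If all is intact, keep the ordinary analysis.

If usable cortex is missing, calculate each visit's normalised, smoothed mean, M, and average these into G. Multiply that visit's smoothed volumes by G / M, guarding against tiny denominators, then refit and inspect the masks again. Noise is scaled too. For persistent holes, try a lower intensity threshold plus an explicit brain mask, accepting possibly noisier voxels.

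Write the coverage check into your pipeline now, and rescale only where it reveals cortex worth recovering.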